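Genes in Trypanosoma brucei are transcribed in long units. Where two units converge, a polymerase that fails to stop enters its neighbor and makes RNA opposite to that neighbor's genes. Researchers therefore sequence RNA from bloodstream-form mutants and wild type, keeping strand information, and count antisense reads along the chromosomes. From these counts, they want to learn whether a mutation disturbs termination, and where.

Begin with what a library captures. Let a window contain an amount P of antisense that responds to a mutation and an amount B that does not. If P rises k-fold, the observed ratio is

R = (B + kP)/(B + P) = 1 + f(k − 1), where f = P/(B + P).

Sequencing depth does not appear in R, but library preparation sets f. Suppose f is 0.5 after poly(A) selection and k is 5, so that R is 3. With rRNA depletion, baseline antisense is roughly 10–100 times greater. If unresponsive RNA makes it fiftyfold greater, f becomes 0.01 and R becomes 1.04. This dilution is the likely, though unproven, reason that depletion misses peaks after base J loss.

Conversely, if selection discards the responding RNA, f approaches zero in poly(A) libraries. That fits H4v loss, whose broad increase shows after depletion.

Since f is unknown for a new mutant, make both stranded libraries from at least three replicates per strain. Calculate R within each preparation from reads per million mapped reads in 5 kb windows, and assess termination sites and whole units separately.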